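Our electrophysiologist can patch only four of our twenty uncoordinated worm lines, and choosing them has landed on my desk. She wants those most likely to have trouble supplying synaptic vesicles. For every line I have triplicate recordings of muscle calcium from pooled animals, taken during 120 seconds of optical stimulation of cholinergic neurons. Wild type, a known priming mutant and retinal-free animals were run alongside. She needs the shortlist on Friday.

My shortlist depends on what I count as impaired. If I pick the four smallest peaks, I may send her receptor or synaptotagmin defects and discard the lines she wants. Loading and priming mutants can reach full height, probably through increased muscle excitability, and then sag early.

So I will rank on the sag. First I subtract the blue-light offset and make sure the retinal-free traces are flat. Then I divide each well's ΔF by its peak and take the late mean. I will try 90–120 seconds, adjust to where wild type and the priming control separate best relative to scatter, and freeze that window before scoring candidates. This index has not been validated, so I should repeat the controls on a fresh plate.

The four lines most reproducibly below wild type go forward. I will flag weak or delayed responders separately, because normalisation can make them look healthy.

I must also avoid promising her a mechanism. A fast rise with strong fatigue suggests recycling, but loading defects can look the same, and these patterns rest on few alleles.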